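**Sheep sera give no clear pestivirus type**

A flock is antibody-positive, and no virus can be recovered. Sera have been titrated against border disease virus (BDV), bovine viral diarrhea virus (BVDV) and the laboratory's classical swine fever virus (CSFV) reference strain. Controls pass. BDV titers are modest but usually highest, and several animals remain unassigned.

Check the CSFV strain's genotype. Antibodies to a CSFV-related ovine pestivirus can neutralize genotype 1 poorly and genotype 2 strongly, so BDV wins by default when genotype 2 is absent.

Retest all sera in parallel to endpoint, adding preferably two genotype 2 strains and, if available, the ovine virus. Make these routine first-round members. Compare each species' highest titer. If genotype 2 exceeds BDV and BVDV at least fourfold, suspect a CSFV-related virus and refer for official CSFV exclusion. Evidence is limited, so sequence any RNA recovered later.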